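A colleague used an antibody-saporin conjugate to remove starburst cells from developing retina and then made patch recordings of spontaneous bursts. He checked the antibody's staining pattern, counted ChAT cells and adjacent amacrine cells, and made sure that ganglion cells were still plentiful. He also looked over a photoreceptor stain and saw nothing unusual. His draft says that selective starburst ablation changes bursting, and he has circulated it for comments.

The word "selective" is not yet supported, because none of these checks counts horizontal cells. They can suffer losses comparable to the target's while everything he examined looks reassuring. An antibody's staining pattern does not establish which living cells will take up its conjugate and die.

He should examine the entire retinal depth in vertical sections, matched to controls for eccentricity and recording age. Alongside ChAT and Brn3a, he needs calretinin or calbindin, after verifying that it labels horizontal cells in his species. Those cells, at the outer margin of the inner nuclear layer, need their own count. DAPI will reveal any thinning.

Using cells per millimeter and animals as replicates, he should compute 1 − (treated density / control density) for every class, compare each with the starburst figure, and confirm unexpected losses with another marker. Evidence across preparations is sparse, and his may prove clean.

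For now, the draft should say that immunotoxin treatment changes bursting and that the role of starburst cells is undetermined. If the lesion proves mixed, that wording stands until a more selective method tests their role.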